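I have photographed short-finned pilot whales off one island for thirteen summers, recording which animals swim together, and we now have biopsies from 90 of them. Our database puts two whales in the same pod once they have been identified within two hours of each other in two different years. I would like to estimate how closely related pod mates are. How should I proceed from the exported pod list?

Treat that list as provisional. Your database adds links but never removes them, so pods that gradually joined will look as though they were always one. If they are unrelated, pooling dilutes your estimate. Searching for a single bridging animal won't help, because merging creates many links.

Before opening the genotypes, take each pod one well-sampled summer at a time. Calculate 2x/(a+b) for every pair, where x is days swimming together and a and b are the days each was identified. Divide each network by eigenvector-based modularity. Modularity above roughly 0.3 suggests subdivision, and animals with absolute eigenvector values below 0.1 are uncertainly placed.

Next, tabulate the subsets' days together and apart by year. A lasting climb from separation to near-constant company indicates a merger, so keep the original pods and date it. If association only fluctuates, keep one pod with labelled modules.

Then test relatedness against membership by matrix permutation, both pooled and split. That comparison matters because the approach rests on limited sperm whale evidence, and no validated cutoff distinguishes the two patterns.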